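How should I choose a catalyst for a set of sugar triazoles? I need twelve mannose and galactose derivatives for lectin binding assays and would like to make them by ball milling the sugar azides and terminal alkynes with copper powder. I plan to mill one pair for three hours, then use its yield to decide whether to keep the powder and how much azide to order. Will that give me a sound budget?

Settle the milling conditions before ordering, since that pilot could make a useful catalyst look hopeless. With a bulky tetraphenylethene azide and propiolamide over copper mesh, three hours gives only about a tenth of the possible product. Sodium ascorbate roughly triples that, even though the copper is metallic, and eight hours with it more than doubles the yield again. Sugars over powder may respond differently, so find out on your own pair.

Confirm that the azide tolerates heat and impact, and remove residual sodium azide, which forms explosive products with copper or dichloromethane. Set up matched runs with 0.025 mmol of alkyne, with and without 1.0 equivalent of sodium ascorbate (5.0 mg). Measure NMR yields against an internal standard at three and eight hours.

Keep the additive and the longer time if each clearly helps, and change copper source if both runs are still poor at eight hours. Then base your azide order for the lectin panel on the isolated yield from the conditions you choose.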